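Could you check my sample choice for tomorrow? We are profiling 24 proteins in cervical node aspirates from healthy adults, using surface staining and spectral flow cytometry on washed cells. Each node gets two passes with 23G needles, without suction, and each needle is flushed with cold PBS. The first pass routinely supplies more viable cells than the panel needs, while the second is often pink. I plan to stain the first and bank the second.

Your plan is sound. Favoring the second pass makes sense for soluble proteins in needle rinses, where a tiny amount of tissue fluid is heavily diluted and the first pass may recover too little. Your proteins are measured on washed cells, so rinse volume does not dilute the signal per cell, and you already have enough cells. Combine the cells from the first needle's flushes, count them, and stain with your panel and a viability dye. Gate on live single cells using your normal controls, and cryopreserve the second pass as intended.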